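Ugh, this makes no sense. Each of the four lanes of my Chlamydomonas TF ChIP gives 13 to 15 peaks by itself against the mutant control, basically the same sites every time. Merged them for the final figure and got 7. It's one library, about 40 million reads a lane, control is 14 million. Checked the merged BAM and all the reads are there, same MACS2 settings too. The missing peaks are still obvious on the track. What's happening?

Merging made your ChIP about 11 times deeper than the control. MACS2 scales it down, but that isn't equivalent to using fewer reads and can lose real sites. The cause is uncertain, but may be the duplicate filter: keeping one read per position and strand caps narrow peaks while background keeps rising. The BAM and track look fine because this happens internally.

1. Before removing duplicates, draw five subsets of about 20 million reads, nearer the control's depth (`samtools view -b -s 1.125`, changing the seed before the decimal). Call each at q 0.05.

2. Check completeness by calling them again with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is fragment length. These lists are mostly noise, so run irreproducible discovery rate (IDR) analysis on every pair and keep peaks consistently passing 0.01.

3. Compare that list with the default subset calls. If they disagree, try other depths.

To test the duplicate explanation, rerun the merge with `--keep-dup auto` and `--keep-dup all`, using `-f BAMPE` if paired. Also compare tags before and after filtering in the original peaks.xls headers. The merge should have lost a much larger fraction, with lower fold enrichment at the seven survivors.

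If sites stay missing, check the control for local bumps there. Sequencing it deeper is the real fix for a noisy control, whereas `--scale-to large` alone tends to add false positives.

For the figure, use the stable subset list, report the subsampling, and check that no peaks are single-position PCR stacks. Lanes and subsets share one library's artefacts, so confirm with a biological replicate or ChIP-qPCR against the mutant.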